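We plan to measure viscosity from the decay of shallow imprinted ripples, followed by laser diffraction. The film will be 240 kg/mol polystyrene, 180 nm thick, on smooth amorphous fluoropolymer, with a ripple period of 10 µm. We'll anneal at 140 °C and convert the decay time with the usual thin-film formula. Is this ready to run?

Your formula assigns the whole signal to one process, although a second could contribute. Whenever a real contribution is held at zero, the one that remains is inflated. In brain imaging, activity credited to an option's value can partly belong to confidence, which rises with it but was left out of the regression.

Here the omitted contribution is sliding at the substrate, which would hasten the decay and make your viscosity too low. When steps of polystyrene level on this coating, the slip length plateaus around 300–350 nm above roughly 100 kg/mol. Its scale is monomer size times monomers between entanglements, so the tens of nanometres typical of short chains won't apply. I suspect your ripples will behave similarly, giving a six- to sevenfold error, but faster flow could change the slip.

So add an identically imprinted film on bare silicon, annealed alongside, and take the viscosity from that. The ratio of decay rates, coated over bare, should be about 1 + 3b/h for slip length b and thickness h. Solve for b, and see whether a second thickness gives the same value.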